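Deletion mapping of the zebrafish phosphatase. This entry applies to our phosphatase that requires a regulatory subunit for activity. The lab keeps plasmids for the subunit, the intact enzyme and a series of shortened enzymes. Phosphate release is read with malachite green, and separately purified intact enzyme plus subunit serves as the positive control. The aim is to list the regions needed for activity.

Most people would mix purified proteins, but a truncation made alone may bind its subunit yet stay inactive, apparently through aggregation.

1. Co-express every construct with the subunit, because the intact control cannot vouch for truncations.
2. Affinity purify and gel filter, because aggregates distort rates.
3. Assay co-expressed and mixed samples with equal enzyme and saturating subunit, since dilution separates weak complexes.
4. Compare routes, each normalized to intact enzyme, because evidence for rescue is limited. Call a region required only if both fail and an unaggregated complex formed.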